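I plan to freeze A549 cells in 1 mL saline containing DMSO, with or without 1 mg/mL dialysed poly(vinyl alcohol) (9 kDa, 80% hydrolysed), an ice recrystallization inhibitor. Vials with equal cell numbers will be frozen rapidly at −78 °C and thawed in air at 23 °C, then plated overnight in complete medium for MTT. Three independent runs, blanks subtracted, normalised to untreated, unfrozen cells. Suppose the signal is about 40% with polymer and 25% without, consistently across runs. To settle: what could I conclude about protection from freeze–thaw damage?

Let's put the amounts side by side. At 1 mg/mL and 9 kDa, we have about 0.1 mM PVA, against roughly 300 mOsm saline and 140 mM for each percent of DMSO. Its osmotic contribution is negligible, but it acts on ice surfaces and concentrates between crystals as water freezes. Fast freezing makes small crystals, and an air thaw of roughly 10 to 20 minutes lets them coarsen, so an inhibitor has time to help.

Could PVA toxicity distort our comparison? Dialysis removes small impurities, and this is a low dose of a well-tolerated polymer, diluted further at plating. Even a 10% metabolic penalty would mean our 40% was really about 44%, so we would be understating protection. Could PVA instead boost growth or MTT reduction? We would need a 60% boost, equivalent to about two-thirds of an extra doubling overnight in cells that double roughly daily. That is implausible.

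We can conclude that PVA adds freeze–thaw protection beyond DMSO alone under these conditions, raising next-day metabolic recovery by 15 percentage points, or 1.6-fold. This is consistent with inhibition of ice recrystallization, although MTT does not measure that mechanism directly.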